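A hasty reader might take a protein's published melting temperature as fixed. Yet one engineered protein melts about ten degrees lower in buffer containing CHAPS, a detergent added for solubility, probably because CHAPS binds greasy surfaces exposed by unfolding.

Likewise, citrate-phosphate is added to yeast cultures merely to hold pH, but near neutrality even moderate amounts delay growth, for unknown reasons. In both cases, a plentiful helper appears to change the process under study.

**Exercise.**

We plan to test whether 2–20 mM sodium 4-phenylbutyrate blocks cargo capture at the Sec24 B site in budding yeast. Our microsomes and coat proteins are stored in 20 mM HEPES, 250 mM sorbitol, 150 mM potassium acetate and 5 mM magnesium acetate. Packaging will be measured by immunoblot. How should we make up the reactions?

**Solution.** Reusing the storage buffer would surround a weak ligand with a far more abundant ingredient. At such an excess, even feeble binding can fill a site.

Here acetate corresponds to the detergent, and cargo capture to folding. Crystals show acetate bound at the B-site arginines that recognise the carboxylates of export signals and the drug. It could therefore make a working inhibitor look ineffective, although in yeast this is only a suspicion.

Replace acetate with chloride. Start from the mammalian recipe of 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, keeping your sorbitol, and confirm that the microsomes bud. Use it for the final membrane wash and coat stocks too, and balance the drug's sodium with NaCl. Then compare both anions at equal ionic strength, with and without drug. Competition should appear as weaker inhibition in acetate.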